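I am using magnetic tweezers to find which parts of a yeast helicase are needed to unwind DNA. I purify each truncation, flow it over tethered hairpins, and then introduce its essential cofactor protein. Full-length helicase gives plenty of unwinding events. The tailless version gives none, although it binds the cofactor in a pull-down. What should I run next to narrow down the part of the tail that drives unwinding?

First co-express each truncation, and full-length helicase, with the cofactor. The cofactor may protect newly made helicase from aggregation, and tailless protein that missed this protection could bind yet never unwind. Your full-length control may simply recover better.

Purify through a tag on the untruncated end, gel filter, and record at matched helicase concentrations with saturating cofactor. Compare event frequencies and speeds with full length prepared the same way. Unwinding only after co-expression means the motor works without the tail. Precedent is limited, so run both preparations side by side.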